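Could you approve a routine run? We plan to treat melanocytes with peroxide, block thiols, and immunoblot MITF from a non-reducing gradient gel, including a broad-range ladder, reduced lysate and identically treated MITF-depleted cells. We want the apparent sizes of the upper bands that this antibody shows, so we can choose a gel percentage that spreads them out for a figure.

Most people would ask whether those bands really contain MITF, which your depleted cells will tell you. What catches my eye is antibody detection of a chemically altered protein, since a covered binding site makes plentiful material look rare. Mouse TMC1, for instance, takes up little surface label despite reaching the membrane, probably because its reactive lysines are unavailable. Oxidized MITF can likewise stay mostly at monomer size yet go unseen until reduced, probably through masking. Measuring the complexed proportion therefore takes a diagonal gel, with reduction after separation.

That error enters when intensity is converted into amount, however, and you are asking only where the visible bands run. Hidden monomer may well be present, but it cannot move them.

Go ahead as planned. Read the MITF-dependent bands against the ladder, record their apparent sizes under non-reducing conditions, and choose the percentage that best resolves that range.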